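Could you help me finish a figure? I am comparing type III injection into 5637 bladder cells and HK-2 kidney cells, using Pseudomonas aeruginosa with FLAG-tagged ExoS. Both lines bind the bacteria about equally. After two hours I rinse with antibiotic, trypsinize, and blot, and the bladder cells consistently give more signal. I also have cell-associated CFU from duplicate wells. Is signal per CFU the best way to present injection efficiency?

Please hold off on that axis. Your CFU combine surface and internalized bacteria, and anything the internalized ones contain or secrete is sheltered from trypsin. If your bladder cells engulf several times more, you could get this blot with no difference in injection.

Set up chamber slides with your usual medium and dose, sampling at two hours and once before rounding. Apply anti-Pseudomonas antibody to intact cells, then fix, permeabilize, and restain the bacteria in a second color. Bacteria lacking the first color are internal. Include FLAG and actin stains, and look for ExoS gathered around internal bacteria.

Tally both populations in around 150 cells per condition, spread over independent infections. Put three bladder-to-kidney ratios in your figure: ExoS signal, internal bacteria per cell, and external bacteria per cell. Recount for any additional strain or treatment, and check whether RalA modification agrees with the bands.

If ExoS parallels the internal ratio, label it cell-associated ExoS and report the uptake beside it, leaving extra injection unresolved. If uptake is alike or minimal, your interpretation is reasonable.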